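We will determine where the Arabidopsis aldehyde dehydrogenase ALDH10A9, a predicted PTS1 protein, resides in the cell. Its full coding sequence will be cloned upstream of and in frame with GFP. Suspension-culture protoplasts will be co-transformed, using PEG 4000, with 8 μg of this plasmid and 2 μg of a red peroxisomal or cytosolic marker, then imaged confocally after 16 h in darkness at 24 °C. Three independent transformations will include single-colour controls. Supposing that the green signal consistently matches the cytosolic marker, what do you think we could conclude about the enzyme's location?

Let's draw the protein we are actually making: ALDH10A9 first, then its predicted PTS1 tripeptide, then the whole of GFP. A PTS1 works at the extreme C-terminus, because the import receptor PEX5 grips those last residues together with the free terminal carboxylate. By removing the stop codon and adding GFP, we turn that carboxylate into a peptide bond and leave the signal in the middle of the chain. We should expect essentially complete loss of recognition. A little fusion protein might ride in by pairing with native enzyme, but hardly enough to dominate the image.

Now let's ask what the other steps do. Wall digestion, PEG and 16 hours of darkness stress the cells, while abundant plasmid expression and a peroxisomal marker could compete for import. To explain a wholly cytosolic signal, these would have to shut import down almost entirely, and a punctate red marker would show us that it still works. Single-colour controls cover bleed-through. None of these is likely to matter beside the tag, and none of the controls tests the tag's effect.

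So we could conclude only that this fusion is cytosolic. We would expect that result in all three transformations whether the native enzyme is cytosolic or peroxisomal, and given its predicted PTS1, the peroxisome remains the likelier home.

We should rebuild the construct as GFP–ALDH10A9, with GFP at the N-terminus and the enzyme's own C-terminus and stop codon intact, and run it beside a version lacking the last three residues. If the intact fusion coincides with the peroxisomal marker and the deletion stays cytosolic, we have shown PTS1-dependent targeting. Detecting the native enzyme in purified peroxisomes would then confirm it without a tag.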